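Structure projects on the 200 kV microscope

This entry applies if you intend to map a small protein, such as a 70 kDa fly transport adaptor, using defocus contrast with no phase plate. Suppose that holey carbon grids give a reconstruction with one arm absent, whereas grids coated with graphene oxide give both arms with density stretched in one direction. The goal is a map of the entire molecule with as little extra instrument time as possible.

Writing off the holey carbon data could throw away the very views needed to correct the stretching. For kinesin-binding protein at 300 kV with a Volta phase plate, around a fifth of unsupported particles are intact and complement the graphene oxide views. Recovery isn't established for other proteins or without a phase plate, so start here and let step 5 decide.

1. Load every extracted particle from the uncoated grids. Earlier selections may have rejected whole molecules along with junk.
2. Classify in 2D and remove the heavily populated one-armed classes. This matters most, because abundant partial particles can swamp a rarer form.
3. Classify the remainder again with more classes. An intact minority spread across many orientations needs room to form its own averages.
4. Select all sharp, two-armed classes, even thinly populated ones, with the graphene oxide averages as a guide. Prefer this selection to 3D sorting, which appears less accurate on limited evidence.
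5. Compare the selected views with those on graphene oxide. Only underrepresented directions will correct the stretching, so skip to step 9 if there are none.
6. Merge the intact particles from both preparations at matching pixel and box sizes, and refine them together so that each set covers the other's gaps.
7. Inspect directional resolution and the second arm. The weak direction should improve while the arm stays clear. A fading arm suggests that partial particles have slipped in.
8. If the useful particles are too few, collect more without tilt in thin unsupported ice. Holey gold at 0.3 mg/ml works for kinesin-binding protein and is a reasonable starting condition. Avoid thicker ice, which gives unusable classes for that protein.
9. If directions are still missing, turn to tilting. It lowers signal and results vary, but it can improve maps below 100 kDa without a phase plate. Collect a trial set at 30–35°.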